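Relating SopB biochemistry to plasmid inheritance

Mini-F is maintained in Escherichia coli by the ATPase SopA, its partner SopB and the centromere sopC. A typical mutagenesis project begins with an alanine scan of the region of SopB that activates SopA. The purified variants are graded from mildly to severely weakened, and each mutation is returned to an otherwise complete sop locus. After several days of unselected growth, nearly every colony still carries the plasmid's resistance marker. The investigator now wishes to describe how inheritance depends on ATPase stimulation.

That description requires a second assay, with the operon and centromere on different plasmids. When they share a plasmid, or lie in cis, substantial defects can leave stability almost untouched, and a constitutive promoter does little to reveal them. With the proteins supplied in trans, an allele that seemed normal or mildly affected can show hundreds of times the wild-type loss. Proteins made near sopC may load more efficiently, although differing expression levels leave the explanation open.

First, construct a test plasmid retaining sopC but neither sop gene. Remove killing systems, which eliminate the plasmid-free cells you need to count. Place the whole operon, in each allelic form, on a compatible low-copy vector. A suitable combination is a pSC101 replicon, a lac promoter, a host without Lac repressor and minimal glycerol medium.

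Next, establish the assay window with wild type and empty vector. Adjust expression until wild type stabilizes the test plasmid completely. This may take around ten times the native protein level, and settling for near-native amounts can shrink the mutant effects.

Grow the strains with selection for the supply vector only. Determine the plasmid-bearing fraction initially (F₀) and after n generations (Fₙ), giving loss per generation as L = 1 − (Fₙ/F₀)^(1/n). Plate unstable strains early, as 5% loss halves the fraction in roughly fourteen generations. Present mutant-to-wild-type ratios with the partition-free ceiling, and graph loss against wild-type activity divided by mutant activity.

Attribute loss to poor stimulation only if protein amounts and copy numbers are similar and the variants still bind DNA, SopA and themselves. Fluorescent plasmid labelling offers an independent check, because fewer, brighter foci at unchanged copy number indicate clustering.

Finally, report the native-locus rates too. They show what the natural system tolerates, whereas trans rates order alleles under sensitized conditions. Neither defines a minimum cellular activity. Experience is confined to a few mini-F alleles, so compare both layouts before relying on the effect elsewhere.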